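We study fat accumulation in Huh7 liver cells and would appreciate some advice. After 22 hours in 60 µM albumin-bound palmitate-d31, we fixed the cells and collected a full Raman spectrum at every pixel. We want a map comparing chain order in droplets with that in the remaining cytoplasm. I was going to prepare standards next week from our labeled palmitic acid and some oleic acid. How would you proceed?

Your signal arises as cells build deuterated chains into their lipids. Straight, ordered chains give a sharp C–D band, while disorder widens it and moves it upward. Palmitate-filled droplets can be so ordered that your proposed standards miss them. The liquid blends are too fluid, and adding more palmitic acid gives patchy spots, probably through incomplete mixing.

Switch to DPPC-d62 with DOPC. Dry chloroform solutions onto calcium fluoride at DOPC/DPPC-d62 ratios, x, of 0–8 in half steps, and verify uniformity at roughly ten points each. Baseline-correct and normalize the 2000–2300 cm⁻¹ region, then fit a smooth reference y(x) through the series. Model each sufficiently bright pixel as nonnegative amounts of y(x) and measured background, plus a straight baseline, and map the best x.

Droplets should resemble nearly undiluted DPPC-d62, with cytoplasm usually around 2–4. These numbers describe order and do not give composition. The expectations rest on fixed HeLa cells, so overlay your Huh7 spectra on the standards first. Examine residuals near zero, where the fit may overstate disorder.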